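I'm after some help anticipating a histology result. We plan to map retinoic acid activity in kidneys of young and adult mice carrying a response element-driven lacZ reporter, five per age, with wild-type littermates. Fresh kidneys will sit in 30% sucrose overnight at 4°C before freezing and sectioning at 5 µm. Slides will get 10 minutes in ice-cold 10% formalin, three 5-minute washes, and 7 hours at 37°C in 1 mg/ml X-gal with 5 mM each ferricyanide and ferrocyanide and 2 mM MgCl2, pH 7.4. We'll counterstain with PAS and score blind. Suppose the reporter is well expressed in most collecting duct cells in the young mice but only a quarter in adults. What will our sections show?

The result depends first on whether β-galactosidase survives processing. Overnight sucrose without fixation may cost some morphological detail, but the enzyme is stable in the cold and tolerates freezing. Formalin can inactivate it with prolonged exposure, yet ten ice-cold minutes followed by washing should leave ample activity. Most would have to be lost to hide a well-expressed reporter during seven hours of development.

Kidney also contains endogenous β-galactosidase, which could mimic the reporter. That lysosomal enzyme prefers acidic conditions, so staining at pH 7.4 should keep it faint, and the wild-type littermates will reveal any residue. PAS should not erase or obscure the signal, because the indigo precipitate is insoluble and contrasts well with magenta.

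The sections should therefore show the age difference. Young reporter kidneys should have blue staining in most collecting duct cells, often outlining whole ducts through the medulla and papilla. Adult kidneys should show patchy staining in roughly a quarter of those cells, with unstained neighbours between them. Wild-type collecting ducts should be essentially unstained, while PAS marks basement membranes and proximal brush borders in every group, helping to distinguish the tubule types.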